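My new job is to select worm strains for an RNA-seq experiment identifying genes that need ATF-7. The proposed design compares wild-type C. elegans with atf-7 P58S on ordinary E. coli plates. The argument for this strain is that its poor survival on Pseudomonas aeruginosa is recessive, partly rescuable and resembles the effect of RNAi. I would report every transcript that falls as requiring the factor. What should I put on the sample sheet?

I need nulls on that sheet. Despite its genetics, P58S is a gain of function that holds targets down. Nulls have roughly normal basal expression, so the proposed comparison would make me mistake repression by the mutant for a basal requirement.

I'll sequence wild type and two independent nulls after exposing L4 animals to P. aeruginosa for 4 hours at 25°C, with parallel E. coli plates. Nulls lose induction, which unexposed samples would miss.

I'll also include P58S and wild type, each on atf-7 RNAi and empty vector, feeding L4 parents and collecting progeny. Transcripts that rebound in the mutant are being kept low by its product. If none rebound, I'll check depletion first.

My report can safely say that P58S represses targets and that normal ATF-7 is needed to induce them. I can call escape from PMK-1 phosphorylation the likely explanation for the mutant, but writing that it cannot be phosphorylated would go too far.

I'll define ATF-7-dependent genes from the nulls and analyze P58S separately.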